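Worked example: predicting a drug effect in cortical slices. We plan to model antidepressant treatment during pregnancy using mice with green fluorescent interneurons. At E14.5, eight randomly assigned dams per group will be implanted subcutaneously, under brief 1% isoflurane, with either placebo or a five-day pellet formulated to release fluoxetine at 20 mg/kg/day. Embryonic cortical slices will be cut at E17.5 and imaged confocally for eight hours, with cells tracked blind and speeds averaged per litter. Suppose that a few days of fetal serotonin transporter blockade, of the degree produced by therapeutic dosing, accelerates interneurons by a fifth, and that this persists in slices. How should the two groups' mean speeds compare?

If this experiment gave a misleading result despite healthy slices and normal placebo speeds, I would look first at fetal drug exposure. A placebo pellet controls for surgery and anaesthesia, but it cannot tell you whether the active pellet produced the transporter blockade your assumption requires.

Too little exposure would shrink the effect, but the shortfall would have to be substantial, because transporter occupancy is already near its plateau at therapeutic concentrations. Mice clear fluoxetine much faster than people do, and 20 mg/kg/day is a dose expected to give levels roughly within or towards the top of the clinical range. Fluoxetine and its active metabolite, norfluoxetine, are lipophilic and readily cross the placenta and enter the fetal brain. Three days should allow ample accumulation, and you collect slices well within the pellet's release period. Even delivery at half the intended rate would probably leave most transporters blocked.

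Excess exposure is the other possibility, since pellets can release unevenly and high fluoxetine concentrations affect ion channels and other targets. To cancel or reverse the acceleration, though, those actions would have to be strong and still influence the cells during imaging. That would probably take a sustained, severalfold overshoot, which nothing here suggests. A modest overshoot would add little transporter blockade. Measuring both compounds in maternal plasma and spare fetal brains would document the exposure, but I would not change the prediction on either ground.

You should expect the fluoxetine group's mean speed to be about 20% higher than placebo, a ratio near 1.2 across the eight litter means per group. For illustration, if placebo interneurons average 40 µm per hour, exposed cells should average about 48. Since you assume the effect persists in slices, drug washout during imaging gives no reason to discount that figure.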